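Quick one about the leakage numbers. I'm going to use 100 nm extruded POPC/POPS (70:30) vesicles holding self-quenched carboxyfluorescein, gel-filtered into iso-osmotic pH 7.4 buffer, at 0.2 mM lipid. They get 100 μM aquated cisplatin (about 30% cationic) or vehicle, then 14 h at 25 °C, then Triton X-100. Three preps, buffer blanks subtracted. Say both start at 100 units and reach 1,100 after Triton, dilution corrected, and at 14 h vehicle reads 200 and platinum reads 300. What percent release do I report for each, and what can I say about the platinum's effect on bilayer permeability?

I get a span of 1,000 units, so vehicle gains 100/1,000 and platinum 200/1,000. Could platinum be altering the dye's fluorescence? Matching starting and Triton values argue against that.

Next I wonder what saturates. Assuming 50 mM dye and roughly 3 litres trapped per mole of lipid, lysis gives about 30 μM carboxyfluorescein. That can absorb enough to depress the Triton reading, especially in a 1 cm cuvette. It would inflate both percentages, but preserve their order and roughly their ratio. Diluting a lysed sample would check the scale.

Does the platinum run out? About 30 μM cationic species face roughly 30 μM outer-leaflet POPS, enough for substantial binding, although buffer chloride or phosphate could reduce the reactive pool over hours. That makes any rate an average. Dye is far from exhausted, with most still trapped.

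I would report 10% release for vehicle and 20% for platinum at 14 h, relative to Triton, an excess of 10 percentage points. Aquated cisplatin modestly increases leakage of carboxyfluorescein from these vesicles, roughly doubling the average first-order rate from 0.0075 to 0.016 per hour. The endpoint does not distinguish slow leakage from all vesicles from complete release by a few.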